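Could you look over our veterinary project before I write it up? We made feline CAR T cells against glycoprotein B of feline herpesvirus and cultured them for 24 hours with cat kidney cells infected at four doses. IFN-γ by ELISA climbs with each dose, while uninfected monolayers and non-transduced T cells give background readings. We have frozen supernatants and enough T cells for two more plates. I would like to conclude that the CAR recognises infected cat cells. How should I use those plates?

Your curve comes from wells in which infected cells and released virions increase together. Both carry glycoprotein B, so either could trigger the CAR, and your controls would be negative either way. Virions can activate some CARs, but yours needs its own test.

Use the first plate without kidney cells. Give 50,000 T cells per well either no virus or purified virions at 0.5–8 infectious units per cell. Include your CAR, an irrelevant CAR and non-transduced cells, plus a positive control such as anti-CD3/CD28 validated for cats. Read IFN-γ at 24 hours. A response unique to your CAR indicates virion recognition.

Quantify viral genomes in your frozen supernatants by qPCR and include matching virion doses. Similar cytokine levels would mean particles could explain your curve. Do not subtract them, since the stimuli may not add.

Use the second plate to stain unpermeabilised targets for glycoprotein B and measure their lysis against control T cells. Surface antigen with specific lysis would support your conclusion. Until then, report a response to antigen on cells, virions or both.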